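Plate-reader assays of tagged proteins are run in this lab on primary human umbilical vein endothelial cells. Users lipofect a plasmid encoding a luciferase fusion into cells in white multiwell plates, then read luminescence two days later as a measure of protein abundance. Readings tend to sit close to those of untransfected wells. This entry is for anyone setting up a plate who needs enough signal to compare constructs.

Inhibit TBK1/IKKε for the first day, because DNA sensing probably suppresses expression.

1. Use 2.5 µg DNA per million cells, since more helps inconsistently.
2. Add 5 µM MRT67307 in complete medium just before the complexes. Expect severalfold more protein.
3. Rinse off the complexes by 4 hours to limit toxicity, and **replenish the inhibitor**, because brief treatment fails.
4. Wash it out at 24 hours and read at 48, since it also perturbs cell signaling.

Evidence comes mainly from immunoblots, so confirm the gain against inhibitor-free wells.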